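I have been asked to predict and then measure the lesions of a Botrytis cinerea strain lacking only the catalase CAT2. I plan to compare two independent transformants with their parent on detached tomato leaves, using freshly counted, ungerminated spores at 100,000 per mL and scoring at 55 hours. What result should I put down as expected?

Unequal inoculum would be the first worry, but counting every suspension takes care of it.

I am more struck by having a defence gene and only one test environment. If that environment spares the organism the relevant stress, a real dependence can pass for none. This happens with SOD1 and AP1 mutants, whose defects largely vanish on detached tomato, possibly because its oxidative burst is weaker.

Concealment requires a defect that would emerge elsewhere, however. My gene is CAT2, and losing it leaves virulence unchanged on attached bean, Nicotiana benthamiana and Arabidopsis too. For this deletion, tomato agrees with the more revealing hosts.

I will therefore predict lesions like the parent's and use the ordinary assay. I will do three runs, subtract the droplet areas, divide by each run's parental mean and report the result for detached tomato.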